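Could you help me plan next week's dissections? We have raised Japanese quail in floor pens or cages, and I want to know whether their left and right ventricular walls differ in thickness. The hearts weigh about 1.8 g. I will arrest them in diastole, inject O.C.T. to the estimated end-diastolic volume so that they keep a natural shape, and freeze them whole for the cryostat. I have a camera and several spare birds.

Cut your injection to about a third of what you intended. Even one stroke volume can rupture the right ventricle during freezing, probably because the medium expands as the thin wall stiffens. Looking sound after injection is no guarantee.

Predict stroke volume in millilitres as 0.175 × M^1.05, with heart mass M in grams, and give each ventricle half. At 1.8 g, that is about 0.16 mL. Withdraw any excess.

This fraction has only preliminary support, so freeze and section your spares first. Lower it if walls split, and check for leaks before raising it if cavities collapse. Keep one fraction for both housing groups.

Freeze each heart aligned on its long axis, and take calibrated photographs on the holder at transverse steps of 500 micrometres. Exclude torn hearts. In the last two consecutive sections toward the apex that show the muscular right atrioventricular valve, average ten readings per free wall per section. Divide by 2 × √(A/π), where A is total section area. Treat this as a comparative index, since living thickness may differ.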